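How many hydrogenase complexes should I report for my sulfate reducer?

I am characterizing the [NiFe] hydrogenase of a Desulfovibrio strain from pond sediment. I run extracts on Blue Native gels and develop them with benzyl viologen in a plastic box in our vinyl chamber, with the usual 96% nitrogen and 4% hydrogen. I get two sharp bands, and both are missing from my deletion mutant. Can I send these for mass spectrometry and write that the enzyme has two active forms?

**Best answer**

So far you can say that two forms stain under 4% hydrogen. Before calling that the full set, stain a gel in a sealed vessel under 100% H2.

Your chamber gas is also your substrate supply. Multiply the H2 partial pressure in atmospheres by about 0.8 mM to get the dissolved concentration at room temperature. You have about 32 µM, and pure hydrogen gives 25 times that. Hydrogen also helps oxidized [NiFe] enzymes regain activity. Different complexes cope differently with a low supply, so one can stain sharply while another major form shows nothing.

Here is what I would do.

1. Run a pair of gels cold and anoxic, with equal loads and your mutant on both. Use around 200–400 µg of crude protein per lane if the enzyme is scarce.
2. While still in the chamber, close one gel in a gas-tight container with anoxic buffer and 1 mM benzyl viologen. Tetrazolium chloride will make the stain permanent.
3. Flush with pure hydrogen at a safely vented station, and keep the gel under it for the whole incubation.
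4. Take pictures periodically, letting no air in, until bands stop appearing.
5. Develop the other gel in chamber gas with identical dye and timing. Bands seen only on the first gel are those that need high hydrogen.
6. Submit every active band that the mutant lacks, however faint.

Report apparent masses first, then suggest compositions from summed subunit masses, allowing multiple copies. Finding subunits in the same slice does not prove they form one complex, and small ones can be missed. Some subcomplexes may also be products of electrophoresis.

You may still get two bands. The support for this effect is qualitative, comes from a single cyanobacterial enzyme and leaves the mechanism unresolved, so your matched pair is the real check. Pure hydrogen tells you what can be active. Use lower pressures to ask what works in sediment, where hydrogen is scarce.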